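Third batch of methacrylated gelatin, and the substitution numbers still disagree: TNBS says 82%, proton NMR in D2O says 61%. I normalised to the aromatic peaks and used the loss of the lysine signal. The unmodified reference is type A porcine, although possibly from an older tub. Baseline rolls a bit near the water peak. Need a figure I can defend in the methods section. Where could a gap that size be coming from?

My best bet is the NMR integration, with the mismatched reference close behind.

1. The aromatic signal is small, so a rolling baseline skews your normalisation. Rephase, correct the baseline and use identical windows for lysine (about 3.0 ppm) and the aromatics. If the result moves by more than a few points, reacquire at 40 °C with a relaxation delay of about 10 seconds.
2. Lysine content varies between gelatin lots, and an old tub may have absorbed moisture, which affects TNBS by weight. Run both assays against the actual parent lot, dialysed and lyophilised like the product.
3. TNBS overestimates substitution if residual salt, water or incomplete dissolution leaves less GelMA in solution than you think. Dry it thoroughly, dissolve it warm and check linearity against glycine standards.

Reprocess the existing spectra first, then repeat TNBS in triplicate. As a cross-check, compare the vinyl signals near 5.4 and 5.7 ppm with the lysine loss, bearing in mind that methacrylate esters and free methacrylic acid can interfere.

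If a gap remains, report both values with their method, reference and standard deviation. If the parent lot is gone, add a known amount of TMSP and report mmol of methacryloyl per gram, which needs no gelatin reference.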